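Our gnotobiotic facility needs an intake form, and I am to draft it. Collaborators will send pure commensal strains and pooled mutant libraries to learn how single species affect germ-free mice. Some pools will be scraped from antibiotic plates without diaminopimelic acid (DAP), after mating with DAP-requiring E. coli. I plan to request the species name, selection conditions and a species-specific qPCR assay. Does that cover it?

I must also ask how each library was made. Conjugation-made Bilophila pools can leave mice with E. coli in their stool DNA despite this selection, and recipient qPCR misses it. As a precaution, every mated pool will need inoculum and stool plated with and without DAP, under conditions excluding the recipient, with a donor positive control and donor-marker PCR on colonies. Negatives will carry a detection limit. For positives, my form will require reporting a mixed exposure and repeating key findings with a pure inoculum before crediting the submitted species.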